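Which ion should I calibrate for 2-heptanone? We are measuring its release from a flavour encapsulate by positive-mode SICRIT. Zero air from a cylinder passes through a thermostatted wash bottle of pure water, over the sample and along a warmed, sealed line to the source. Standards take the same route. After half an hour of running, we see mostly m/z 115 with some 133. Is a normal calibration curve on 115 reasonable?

Best answer: Yes, calibrate on 115, which is MH⁺, and monitor its hydrate at 133. Sealed lines cause trouble when the gas reaches the discharge with only a few ppm of water. An ion at m/z 29, thought to be N₂H⁺, can then donate protons with enough energy to destroy nearly all the MH⁺. Your air passes through water first, so the donors are hydronium and its hydrates, which leave the ketone largely intact. Keep the bottle temperature and flow steady, run a blank and fit your curve normally.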